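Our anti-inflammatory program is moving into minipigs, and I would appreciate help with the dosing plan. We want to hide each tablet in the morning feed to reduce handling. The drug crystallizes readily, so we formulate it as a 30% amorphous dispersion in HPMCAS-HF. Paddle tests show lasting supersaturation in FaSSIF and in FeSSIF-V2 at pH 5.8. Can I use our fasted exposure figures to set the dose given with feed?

Those figures may overestimate what you get with feed. Your fed test sits just above a region where this polymer almost stops dissolving. At pH 5.0–5.5, the tablet can take up water without releasing much, which lets the drug crystallize in place. Later arrival at a higher pH may come too late to help.

The concern comes from fed cynomolgus monkeys, whose intestinal pH is reportedly about 5–6. Support is slight even there, and other enteric dispersions have shown little food effect in dogs and people. Look up or measure fed intestinal pH in your minipigs, then work through this plan.

1. Give priority to mapping release against pH. Use separate FeSSIF-V2 preparations at 5.0, 5.5, 5.8 and 6.0, changing nothing else, and extend the series if your animals' range requires it. Include FaSSIF and a crystalline formulation, all in triplicate.
2. Find the crystalline solubility, Cs, for each preparation. Add drug equivalent to at least 2 × Cs so that a failure to supersaturate will show.
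3. Stir whole tablets at 75 rpm for about five hours, as vigorous mixing can disguise gelling. Record S = C/Cs, where C is the dissolved concentration.
4. Soak additional tablets in gastric medium for an hour or more before the intestinal test, since crystallization may begin in the stomach.
5. Take diffraction patterns of whatever remains to separate slow release from crystal formation.
6. Judge the entire range. An S of about 1 or below at a pH your animals reach, with a control that is steady across pH, warns of lower exposure and a much later, less predictable peak. Crystals make the warning firmer. Supersaturation everywhere favors your plan.
7. Before fixing the dose, cross both formulations over in fed and fasted pigs. Collect plasma for 48 hours, with several samples between hours 8 and 24, and look for a delay well beyond the crystalline product's.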